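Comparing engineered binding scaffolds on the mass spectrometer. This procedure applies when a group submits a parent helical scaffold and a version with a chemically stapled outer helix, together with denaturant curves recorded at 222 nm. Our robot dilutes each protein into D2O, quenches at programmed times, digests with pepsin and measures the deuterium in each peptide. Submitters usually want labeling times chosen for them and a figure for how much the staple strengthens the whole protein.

1. Run a pilot on the parent to classify the stapled helix. If it takes up deuterium long before the slowest peptides, it is labile, however buried it looks. This finding determines the rest of the design.

2. For a labile helix, plan for nearly equal core rates and treat exp(ΔΔG_CD/RT) as a likely ceiling. Ellipticity includes helices that melt independently, and their transitions can blend with the core's into one apparently two-state curve. The slowest peptides follow only the last structure to open. If the staple lies in that structure, the CD prediction is a reasonable starting point.

3. Program identical times for both proteins, clustered between one quarter of the parent's core half-life and three half-lives. Widely spaced times can miss a modest shift. Add a few long incubations in case the gain is large, and replicate toward 5% rate precision.

4. Include the shortest labeling times available, because peptides around the staple exchange early and may differ most.

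5. Match solution conditions to the titrations and repeat at another protein concentration, since self-association can add protection. Be cautious with organic co-solvents, which can hide local differences.

6. Correct for back-exchange using fully deuterated controls, and inspect isotope envelopes. Bimodal envelopes may indicate EX1 exchange, whereas the energy calculation requires EX2.

7. Fit the slowest phase of identical core peptides, because total uptake mixes fast and slow sites. Intrinsic rates cancel, giving ΔΔG = RT ln(k_parent/k_variant). Report the stapled region separately.

8. When the core gain is much smaller than the CD value, seek independent signs of local ordering, such as slower proteolysis. That ordering may itself be useful.

9. Report both estimates without applying a standard correction. Direct evidence for this kind of mismatch is scant and its mechanism is unproven, so each pair needs its own measurement.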